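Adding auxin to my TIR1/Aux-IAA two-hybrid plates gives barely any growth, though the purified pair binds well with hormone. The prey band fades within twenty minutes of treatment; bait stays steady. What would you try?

Most likely the interaction is working and destroying your prey. TIR1 can assemble with yeast Skp1 and cullin into a functional SCF ligase, so auxin triggers ubiquitination and degradation of the Aux/IAA fusion, just as in the auxin-inducible degron system. I'd uncouple binding from degradation first.

1. Use a TIR1 that cannot assemble the ligase. In Arabidopsis TIR1, the E12K and E15K substitutions weaken cullin binding while preserving auxin-dependent recognition. Deleting the F-box is an alternative, but is more likely to compromise folding. Leave the prey's domain II degron intact, because that is the binding site.

2. Confirm with a short time course. Treat log-phase cells carrying wild-type TIR1, mutant TIR1 or empty bait with 50 µM IAA or solvent, then blot TCA extracts taken at 0, 10, 20 and 60 minutes. Prey loss only with wild-type TIR1 and hormone settles it.

3. Retest growth across 0, 0.1, 1, 10 and 100 µM IAA with equal solvent. Start on −His with only enough 3-AT to suppress background, since adenine selection can hide a modest signal. Include a domain II mutant prey as a negative control.

4. Check the plates if the prey is stable but growth stays poor. Spot an unrelated positive pair on the same auxin plates, and your pair on −Leu/−Trp with auxin, since high IAA concentrations inhibit yeast growth. IAA also breaks down in light, so add it to agar cooled to about 55°C, use the plates fresh and incubate in the dark. NAA is a more stable substitute.

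While you make the mutant, try your existing constructs on auxin plates with the proteasome inhibited. Start with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, added at 55°C. Ordinary yeast takes up the drug poorly without the SDS. Include matching DMSO/SDS plates and −Leu/−Trp growth controls, and compare with the domain II mutant after three days at 30°C. Lower the dose if the drug slows the controls. It may not rescue this pair, so check by blot that the prey accumulates before trusting a negative.

You can also try a lacZ readout after a few hours of hormone, which doesn't require days of sustained activation. LexA-TIR1 with lacZ is a well-established format for this pair. If yeast remains awkward, your purified proteins will give a cleaner hormone dose response by pull-down.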